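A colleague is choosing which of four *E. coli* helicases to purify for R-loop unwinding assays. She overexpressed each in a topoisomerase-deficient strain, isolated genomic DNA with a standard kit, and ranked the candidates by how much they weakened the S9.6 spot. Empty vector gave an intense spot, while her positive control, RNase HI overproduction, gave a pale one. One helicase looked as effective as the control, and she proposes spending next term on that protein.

The only ribonuclease these extracts were treated with was the kit's RNase A, which can leave double-stranded RNA behind. S9.6 recognizes that RNA too, so the winning helicase might simply promote turnover of structured transcripts. Her positive control offers no protection, because making extra RNase HI in cells can lower the RNA contaminant along with the hybrids.

She should rerank before purifying anything. For every candidate and control, she needs two 300 ng DNA samples in RNase III buffer, each with about 2 units of RNase III and one also with RNase H. After three hours at 37°C, phenol/chloroform extraction and ethanol precipitation, half of each goes onto the same blot.

A strain's score is its RNase III signal minus its own two-enzyme signal. The latter should be close to blank, and otherwise calls for further digestion. A helicase merits follow-up if it clearly lowers this score relative to empty vector. Her favorite may still qualify, although the blot is too rough to separate close competitors.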